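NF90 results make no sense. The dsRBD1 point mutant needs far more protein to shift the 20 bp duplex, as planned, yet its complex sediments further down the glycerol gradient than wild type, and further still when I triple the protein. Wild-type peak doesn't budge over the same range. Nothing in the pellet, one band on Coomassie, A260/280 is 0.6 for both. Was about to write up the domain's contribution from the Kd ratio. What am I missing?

Your mutant is probably self-associating. A peak that moves with concentration suggests soluble oligomers, perhaps through a dsRBD1 left without RNA or partly unfolded, and neither Coomassie nor an empty pellet excludes those. Hold off on the Kd ratio, since it gives a domain's contribution only when stoichiometries match. Oligomers could tighten apparent binding through avidity or weaken it by sequestering protein, so for now report apparent Kds alongside complex sizes.

Run both proteins with and without RNA at three concentrations spanning the binding transition, on the gradient or by SEC-MALS. If the mutant alone gets heavier, try a gentler surface substitution and check its fold by thermal melt or CD. Coexpressing NF45 may help if the DZF domain is involved.

If it gets heavier only with RNA, extra copies are probably loading onto the duplex, and excess RNA should pull the peak back unless they form a stable oligomer.

Should other substitutions misbehave too, compare a clean dsRBD1 deletion and the isolated domains to get the contribution, checking their stoichiometry the same way.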